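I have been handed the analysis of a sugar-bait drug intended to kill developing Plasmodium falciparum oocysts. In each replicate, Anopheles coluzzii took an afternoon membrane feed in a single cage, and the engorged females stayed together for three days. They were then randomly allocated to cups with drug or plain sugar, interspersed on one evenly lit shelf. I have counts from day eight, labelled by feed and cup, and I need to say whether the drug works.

Before comparing oocyst counts, I want to know whether the groups had different light around the meal. In this mosquito, darkness from a few hours before feeding until the next morning raises prevalence and intensity. Feeding simultaneously and choosing engorged females would not protect me from that, so dark controls beside lit treated cups could produce false blocking.

Here, though, the groups did not exist until day three. Every female in a replicate spent that period in the same cage, and random allocation came afterwards. They then shared a shelf. Lighting cannot have systematically favoured either arm, so I can use the ordinary analysis, with no lighting term and no extra experiment.

First I will tabulate the number dissected, the number infected and the mean count for each cup, keeping uninfected midguts in the mean. I will look for plain-sugar controls with at least 50% prevalence and five oocysts per midgut, and flag weaker feeds because they say less about efficacy.

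Then I will fit a binomial model to infection status and a negative binomial model to counts, adding zero inflation only if the fit needs it. Drug is the fixed effect. Feed and cup are random effects, since cultures vary and cupmates share conditions. Any lighting difference between feeding days applies to both arms and becomes part of the variation among feeds.

Next I will inspect the drug effect within each feed, to make sure that one unusual replicate is not carrying the result.

Last, I will calculate 100 × (1 − treated/control) for prevalence and for intensity, and give confidence intervals and the control values. I need both outcomes because heavily infected mosquitoes can lose many oocysts and still count as positive. If the treated cups are consistently lower, I will attribute that to the drug bait.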